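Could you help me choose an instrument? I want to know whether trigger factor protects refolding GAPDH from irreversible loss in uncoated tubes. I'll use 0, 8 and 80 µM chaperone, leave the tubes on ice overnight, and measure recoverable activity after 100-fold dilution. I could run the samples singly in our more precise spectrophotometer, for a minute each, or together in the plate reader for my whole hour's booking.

What matters most is how long each sample gets to prove itself. A cutoff that suits the quick ones makes a postponed response look like a missing one. Red cell researchers face this with Yoda1, which dehydrates cells within minutes in saline but needs hours in culture medium, probably owing to its lower calcium.

Your 80 µM samples will be the slow ones, because enough chaperone comes through the dilution to keep catching subunits before they associate. A one-minute rate would count those subunits as lost, and could hide the very protection you're looking for.

Use the plate reader. The captive subunits can be close to fully folded, but their assembly lags more as chaperone increases, sometimes beyond ten minutes. Start reading immediately, and load only as many wells as you can revisit every 10–15 seconds. Provide substrate to outlast the lag, and continue until the slopes stop climbing. Calculate recovery from each well's steepest linear segment against equal native enzyme, after subtracting blanks.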